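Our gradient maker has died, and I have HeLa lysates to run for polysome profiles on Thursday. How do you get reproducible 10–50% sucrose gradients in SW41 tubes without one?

Layer five sucrose steps and let them diffuse overnight. Freezing each step makes this very reproducible and lets you prepare the tubes ahead.

1. Make 10, 20, 30, 40 and 50% sucrose in your usual RNase-free buffer, for example 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 100 µg/ml cycloheximide. Mixing the middle three from the 10 and 50% stocks saves weighing.
2. Pipette 2.2 ml of 50% into each tube and freeze at −80°C until solid, about 15 to 20 minutes.
3. Repeat with 40, 30, 20 and 10%, using chilled solutions. Cover and store at −80°C.
4. On Wednesday evening, stand the tubes at 4°C, away from vibration, for 12 to 16 hours. Keep that time the same between runs.
5. On Thursday, check for cracks, load 300 to 500 µl of lysate and make sure the liquid is within 2 to 3 mm of the rim so the tubes don't collapse. Balance and spin as usual, or at 36,000 rpm for two hours at 4°C.

Make them all in one batch, with two spares. If freezer space is short, underlay the same steps with a long blunt needle, lightest first, and leave them overnight at 4°C.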